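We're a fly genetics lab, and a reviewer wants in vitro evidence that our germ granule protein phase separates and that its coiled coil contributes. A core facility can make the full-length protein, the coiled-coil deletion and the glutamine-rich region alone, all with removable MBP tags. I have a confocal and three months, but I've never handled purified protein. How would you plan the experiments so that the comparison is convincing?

I'd build the comparison around each construct's saturation concentration, the level above which droplets form. A higher threshold for the deletion shows that the coiled coil contributes, while the glutamine-rich region tests whether that part is sufficient.

Ask the core now for two independent preparations of each, a few milligrams apiece, free of nucleic acid, concentrated with MBP attached and frozen in single-use aliquots in identical buffer. Request protease and a little dye-labeled protein too. Allow a month for production, a month for pilots and a month for repeats.

Practice on full-length protein. Thaw it, spin for 10 minutes at top speed and measure the concentration. Cleave off MBP in 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM DTT, with about 2% labeled protein. Then compare all three side by side in twofold steps from 0.5 to 32 µM, extending toward 300 µM if possible for any that stay clear. Use sealed, passivated glass-bottom wells at constant temperature, and image after one hour, overnight and at 24 hours. Weakly interacting constructs can take many hours to condense after cleavage, so early scoring could exaggerate the coiled coil's contribution. Compare all three at one stated time, once their thresholds stop falling. Repeat three times, include uncut and MBP-only controls, and confirm equal cleavage on a gel.

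Show that droplets fuse and dissolve on dilution, since glutamine-rich regions can also aggregate, and quantify the threshold by pelleting them and measuring the remaining protein on a gel against standards.

If nothing condenses by the next day, try lower salt, RNA or finally 5% PEG, treating all constructs alike. Pairing the result with the deletion's localization in flies would make the strongest case.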